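Agreement adds little when methods share a point of failure. Closely related freshwater bacteria, for example, differ at few positions in their ribosomal genes. A slightly faulty reference alignment can assign a sequence to the wrong genus, and changing the tree-building method cannot expose the fault, since every method reads that alignment.

In fruit flies, RNA interference and somatic CRISPR can both leave adults immobile although mutants lacking the gene move normally. Separate artifacts possibly converge on one unspecific symptom. The trees share an input and the fly tests share a readout, so neither confirmation is as independent as it looks.

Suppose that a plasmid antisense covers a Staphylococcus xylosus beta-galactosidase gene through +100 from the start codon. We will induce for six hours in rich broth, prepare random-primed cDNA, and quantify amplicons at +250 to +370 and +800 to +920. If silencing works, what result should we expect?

Both measurements presume that a local attack removes the whole molecule, so they stand or fall together. Downstream RNA corresponds to the common alignment, and two flat signals would persuade much as two sets of sick flies do. Here, however, the error would hide a real effect. Both signals may fall, but both can also stay nearly level while the binding site is depleted, probably by cleavage. Results across laboratories are mixed, so the outcome must be checked for each target.

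The remedy needs only a different primer position. Make the primary amplicon span the boundary, from a primer around +10 to +30 to one around +160 to +200. It requires RNA continuous across most of the paired site, and neither antisense nor plasmid carries the outer primer's site. Compare each amplicon separately with uninduced cultures. Expect all three to fall if the whole message decays, and only the spanning one if the loss is local.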